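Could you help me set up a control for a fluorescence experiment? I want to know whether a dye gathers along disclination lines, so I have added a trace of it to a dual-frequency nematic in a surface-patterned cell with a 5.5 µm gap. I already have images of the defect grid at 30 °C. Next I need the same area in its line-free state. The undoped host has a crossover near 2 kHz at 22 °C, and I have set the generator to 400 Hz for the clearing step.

Keep 400 Hz for the final hold, but break up the lines first. Low frequency alone can raise the director while leaving enough network structure for the grid to reappear in your control images.

Start by locating the frequency where the field's aligning effect reverses in the doped cell at 30 °C. Warming raises this crossover, so the host's value will not do.

Then sweep from about three times that frequency to about half of it, over tens of seconds at a steady 8 Vrms. Strong director fluctuations near crossover should tear the network apart. Your fairly thick cell may need a slower pass or somewhat more voltage. Hold at 400 Hz until it is mostly upright and without lines, and turn the field off.

After relaxation, check in transmitted light without polarizers, and reject any area with periodic grid. Experience with this reset is qualitative and covers few mixtures, so repeat the cycle with yours. It requires the line-free texture to remain lowest in energy, and it cannot remove lines forced by anchoring defects.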